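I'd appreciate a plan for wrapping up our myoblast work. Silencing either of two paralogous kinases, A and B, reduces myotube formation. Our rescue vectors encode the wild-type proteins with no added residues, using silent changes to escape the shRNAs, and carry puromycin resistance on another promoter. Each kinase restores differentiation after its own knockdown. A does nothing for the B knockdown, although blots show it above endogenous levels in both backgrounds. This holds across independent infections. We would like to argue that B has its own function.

The usual approach is to trust a failed cross-rescue once the construct has rescued its own knockdown. That reasoning breaks down with tagged proteins, because a tag can preserve the familiar job while compromising the borrowed one. Your kinases have no added residues, so there is no tag to blame, and the usual reading is right.

First, calculate the fraction of nuclei in myotubes for each condition, using independent infections as replicates. Compare each rescue with both the unrescued knockdown and control myoblasts, and give confidence intervals so readers can see how much recovery you can exclude.

Next, put the supporting controls in the same figure. A's self-rescue shows that it is active, the blots show that it is present in the B-depleted cells, and rescue by B shows that their defect is reversible and due to losing B.

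Then state that A did not replace B at the level tested, supporting a B-specific function in myotube formation. Leave other phenotypes and the reverse substitution open. You need no new constructs for this claim.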